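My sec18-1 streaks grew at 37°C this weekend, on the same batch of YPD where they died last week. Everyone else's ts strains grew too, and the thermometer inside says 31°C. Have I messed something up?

No, this was the incubator. It was at 31°C, which is cool enough for many ts strains to grow, and everyone else's strains growing tells the same story as the thermometer. Your sec18-1 died on this batch of YPD last week, so there's no reason to doubt the strain or the plates.

Look at the set point first, since someone may have turned it down for a 30°C experiment. If it still says 37°C, check that the door closes properly, that the fan runs if it has one, and that the overtemperature cutoff hasn't been knocked down. If those are fine and it stays cool, it needs a service. Leave a note on the door either way, as anyone who used it this weekend will want to know.

Then repeat the streaks in an incubator that has held 37°C for a few hours, judged by a thermometer in a flask of water on the shelf you'll use. Start from your 25°C plate or frozen stock, because growth at 31°C could have favoured suppressors on the weekend plates. Include wild type and put a duplicate plate at 25°C, and you should have your usual result in two days.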